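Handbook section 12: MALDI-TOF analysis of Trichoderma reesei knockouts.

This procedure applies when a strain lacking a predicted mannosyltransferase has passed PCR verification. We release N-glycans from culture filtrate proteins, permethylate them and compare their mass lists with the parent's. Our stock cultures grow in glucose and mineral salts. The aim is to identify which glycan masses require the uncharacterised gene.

1. Grow parent and knockout in mineral medium and several richer media, including Sabouraud broth. A knockout can only lose what its parent makes, and some glycans appear only in certain media. Mass accuracy cannot compensate for their absence.
2. Add a knockout complemented from a constitutive promoter. It reveals what the enzyme can make, although it may exaggerate natural amounts.
3. Use one batch of each medium and process an uninoculated portion. This identifies foreign glycans without giving up rich broth.
4. Analyse total secreted protein and scan well above the mass of Man9GlcNAc2, because extended chains lie there.
5. Accept masses found in the parent, missing from knockout and blank, and restored by complementation. Check them with mannosidases, since mass does not identify linkage.
6. If only the constitutive strain has extra masses, try further media, because the enzyme works but is probably uninduced. If all strains match, check expression and consider redundant enzymes.

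The medium effect is known from Aspergillus fumigatus Och1 and rests on limited evidence, so step 1 must establish what suits each new gene.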